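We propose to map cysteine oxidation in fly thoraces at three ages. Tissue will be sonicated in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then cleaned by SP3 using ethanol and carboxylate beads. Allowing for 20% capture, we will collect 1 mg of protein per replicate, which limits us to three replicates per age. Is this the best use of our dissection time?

The whole schedule hangs on an assumed efficiency. Such figures often come from how molecules dissolve or repel one another in water, and can miss badly when a process unfolds them and replaces much of that water.

I imagine that your 20% reflects the negative charge on both the beads and the SDS-coated protein, together with the unconventional pH. Capture is probably governed instead by ethanol-induced aggregation, helped by charge screening from the buffer. If so, you would dissect four or five times too many flies per sample, at the expense of replication.

For albumin and mammalian lysates, roughly 90% capture is the working expectation in this buffer, with no pH adjustment, and N-ethylmaleimide does not appreciably reduce peptide yield. Insect tissue may well match that, but needs a pilot. Take 200 µg in 200 µl at pH 6.0, and add 40 µl of beads at 50 µg/µl followed by 400 µl of absolute ethanol. Assay the supernatant against matrix-matched standards, and measure peptide yield separately. If only about 20–40 µg stays unbound, reduce each sample to around 250 µg and spend the saved dissections on more replicates.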